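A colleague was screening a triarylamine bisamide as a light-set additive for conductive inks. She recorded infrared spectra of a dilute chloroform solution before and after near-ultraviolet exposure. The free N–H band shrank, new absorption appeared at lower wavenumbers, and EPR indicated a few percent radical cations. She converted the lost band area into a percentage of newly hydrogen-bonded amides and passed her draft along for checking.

Her percentage is only an upper bound. A few percent of radical cations can alter the spectra of several times as many molecules, apparently through mixed-valence association with neutral ones, so subtracting the radical percentage will not repair it. These species absorb near 3200 and 1566 cm⁻¹, so her red-shifted bands do not establish assembly either. She should write "at most" and state the radical content. Claiming assembly requires growth near 3290 and 1655 cm⁻¹ beyond a matched dark control, plus structural evidence. She should confirm these positions for her bisamide.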